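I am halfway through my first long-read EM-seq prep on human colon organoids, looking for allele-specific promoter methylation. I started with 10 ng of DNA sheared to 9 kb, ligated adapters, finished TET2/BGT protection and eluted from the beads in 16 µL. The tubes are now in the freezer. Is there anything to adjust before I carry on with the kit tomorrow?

Yes, concentrate each eluate to 6.6 µL so that you can denature with more formamide and less heat. Concentrate all of it, because simply taking 6.6 µL would discard over half your molecules.

Next, add 13.4 µL formamide, heat for 10 minutes at 80 °C, and chill at once. Pipette the deamination reagents directly on top, to 100 µL. This dilutes the formamide from about 67% to 13.4%, which APOBEC tolerates without a cleanup. Once deamination is finished, purify, amplify with KOD One and size-select with 0.82–0.9 volumes of ProNex beads.

The kit's 20% formamide at 85 °C would work, but it yields less library from fragments this long, and apparently fewer unique reads. Heat probably breaks some strands, and PCR needs an unbroken path between adapters.

The size of the benefit is not firmly established, so inspect your duplicate rate and check that the unmethylated control converts. If your kit has a different enzyme formulation or a smaller reaction, first try both conditions on a split sample with equal cycles.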